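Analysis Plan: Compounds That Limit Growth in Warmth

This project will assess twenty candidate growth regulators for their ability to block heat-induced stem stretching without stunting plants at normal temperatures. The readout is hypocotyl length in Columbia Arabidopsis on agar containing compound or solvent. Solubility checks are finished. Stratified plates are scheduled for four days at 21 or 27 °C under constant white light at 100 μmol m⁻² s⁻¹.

The schedule will be amended, because solvent controls would barely respond and leave little to inhibit. Intensity, timing and day length must suit one another. We will keep the lighting, grow all seedlings at 21 °C for four days, transfer them to treatment plates, and hold half at each temperature for another four. Warm controls should reach roughly triple the cool length or more. Alternatives that allow warming from germination are dimming to about 10 μmol m⁻² s⁻¹ or trying 8-hour days in bright light.

These expectations have limited support across lamps, so we will first run untreated wild type and *cry1* at 10, 40 and 100. A smaller percent response in *cry1* will not count as assay failure. Although CRY1 masks the response under the original design, its apparent role reverses with cool pre-growth or dim light.

Each treatment will have three biological replicates of at least 30 seedlings per temperature. We will calculate 100 × (L27 − L21)/L21 from mean lengths and divide by the solvent value. Absolute lengths at 21 °C will reveal general stunting.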